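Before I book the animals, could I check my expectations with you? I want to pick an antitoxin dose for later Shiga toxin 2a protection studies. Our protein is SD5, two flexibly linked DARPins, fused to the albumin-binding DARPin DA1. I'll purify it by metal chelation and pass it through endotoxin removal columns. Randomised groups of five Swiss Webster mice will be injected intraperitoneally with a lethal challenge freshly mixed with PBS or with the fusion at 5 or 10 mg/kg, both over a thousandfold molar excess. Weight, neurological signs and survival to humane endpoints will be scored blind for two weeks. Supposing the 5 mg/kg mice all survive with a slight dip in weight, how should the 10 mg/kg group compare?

A premixed challenge, as traditionally used for antibodies, relies on the neutraliser binding before injection and remaining around long enough to keep the toxin occupied. Small DARPins alone are cleared quickly by the kidneys, but DA1 should supply the persistence they lack. With over a thousandfold excess, binding should be near saturation at either dose.

Could DA1, or the albumin it recruits, obstruct SD5? That is possible, but DARPins fold as independent modules, and the affinity loss would have to be large to matter at this excess. Complete survival at 5 mg/kg would itself show that the fusion works in the presence of albumin. Any modest interference would apply at both doses and would not reverse their order.

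Residual endotoxin also deserves a thought, since it rises with protein dose and can worsen Shiga toxin injury. A 25 g mouse would receive 125 or 250 µg of protein. Assuming roughly 1 to 10 EU/mg after cleanup, that is a few units at most, far below what makes mice ill. Your columns would have to leave heavy contamination for doubling to matter, which a routine assay of the final lot will exclude.

I expect the 10 mg/kg mice all to survive too, without neurological signs and with a similar or slightly smaller weight dip, while the PBS group reaches humane endpoints. Five mice per group are unlikely to distinguish the doses. If they match, 5 mg/kg is a reasonable dose to carry forward, although treatment given after challenge will need its own dose check.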